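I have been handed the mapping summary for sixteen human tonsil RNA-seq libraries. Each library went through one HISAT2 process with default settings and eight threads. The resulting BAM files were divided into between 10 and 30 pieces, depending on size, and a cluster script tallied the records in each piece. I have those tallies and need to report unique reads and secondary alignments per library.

Does the number of pieces matter? It would if separate HISAT2 processes had aligned them. Each would then learn fewer splice sites, apparently missing alternative placements and making some multimapped reads look unique. Here, though, the files were divided after alignment. One process saw all the reads in each library, and every placement was settled before the pieces existed. Dividing a BAM cannot change those records. I will add up the tallies for each library, calculate the unique fraction from the summed counts, and report the results as usual.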